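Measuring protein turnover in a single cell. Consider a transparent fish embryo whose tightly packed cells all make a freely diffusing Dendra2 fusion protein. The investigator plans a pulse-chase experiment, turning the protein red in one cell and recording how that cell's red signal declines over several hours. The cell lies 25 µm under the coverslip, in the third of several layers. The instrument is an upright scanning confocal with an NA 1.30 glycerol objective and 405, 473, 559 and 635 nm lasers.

Most people would first try a gentle 405 nm pulse. Even at low power, however, it converts protein along the whole light cone, and red cells in adjacent layers can contaminate the decay curve.

Primed conversion restricts the pulse in depth without any added optics. Blue light produces a short-lived intermediate that red light converts, probably favoring their shared focus. At NA 1.30 the zone is roughly 4–8 µm thick within 50 µm of the coverslip, whereas near NA 1.05 it can exceed a cell's diameter.

Deliver 2–4 µW at 473 nm and 1–2 mW at 635 nm simultaneously, measured at the sample. Sweep a central 4–5 µm circle at about 2 µs per pixel for several seconds to a minute, monitoring at 559 nm between bouts. Strengthen a faint mark with time, because extra blue power bleaches. Before starting the chase, examine side views for red neighbors. These widths derive from gels and effects on physiology are untested, so also check that the cell remains healthy.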